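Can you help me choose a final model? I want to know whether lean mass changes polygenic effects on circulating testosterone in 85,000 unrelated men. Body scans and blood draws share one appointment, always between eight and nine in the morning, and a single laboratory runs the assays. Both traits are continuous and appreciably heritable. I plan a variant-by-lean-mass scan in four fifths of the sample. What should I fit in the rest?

Testosterone's daily rhythm is the familiar nuisance, but your narrow sampling window deals with it. The harder matter is that influence could pass either way between two genetically shaped traits. Once the dependent variable has contributed to an independent one, a regression can hand that contribution back as an apparent discovery.

Testosterone builds muscle, and men may differ genetically in their response. If they do, lean mass includes responsiveness times testosterone. Your scan would find the responsiveness variants, so the natural test, their score times scanned lean mass, would contain responsiveness squared times testosterone. That biases the coefficient upward, and you would name muscle as the modifier when the hormone deserves the label. Switching to robust standard errors would not rescue the inference.

Form the product with genetically predicted lean mass, because an additive score does not carry that hormone-dependent term. Standardize both traits, and add a plain additive scan of lean mass to your discovery work. In the remaining fifth, calculate and standardize three scores: additive testosterone, interaction, and additive lean mass. Make sure the third predicts the body scans, as the method is unsuitable otherwise.

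Now regress testosterone on the first score, the second, measured lean mass, your covariates, and the second multiplied by the third. Test the product's coefficient. Finally, start again from discovery with lean mass as outcome and testosterone as exposure, and halve your significance threshold. Before treating a lone significant result as directional, use simulations on your genotypes to establish that the other test had a fair chance.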